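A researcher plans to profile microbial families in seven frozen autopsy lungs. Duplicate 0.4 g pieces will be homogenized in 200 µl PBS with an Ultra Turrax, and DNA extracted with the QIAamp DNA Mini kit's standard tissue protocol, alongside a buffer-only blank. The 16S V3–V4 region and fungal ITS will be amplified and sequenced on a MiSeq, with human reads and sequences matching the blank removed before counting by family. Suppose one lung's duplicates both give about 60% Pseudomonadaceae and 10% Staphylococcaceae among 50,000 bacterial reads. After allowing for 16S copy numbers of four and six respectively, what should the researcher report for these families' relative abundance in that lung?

Dividing by copy number gives 60/4 = 15 for Pseudomonadaceae and 10/6 = 1.67 for Staphylococcaceae, a ratio of nine to one. Converting these to percentages also requires copy numbers for the remaining 30% of reads. If those averaged four, the shares would be roughly 62% and 7%.

That calculation assumes that both families release their DNA equally well. An Ultra Turrax disperses tissue but breaks few micron-sized bacteria, and the standard tissue protocol relies on detergent and proteinase K. These open Pseudomonas readily but work poorly on the thick, cross-linked wall of staphylococci, and freezing does little to close the gap. A severalfold shortfall is plausible, exceeding the 1.5-fold copy-number adjustment. For illustration, if staphylococci were recovered one fifth as efficiently, the true ratio would be under two to one. Duplicates share this bias, and a blank detects added DNA but cannot reveal unopened cells. Other Gram-positive bacteria and fungi would be under-recovered too.

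The researcher should therefore report 60% and 10% only as shares of recovered reads, or nine to one as a copy-adjusted ratio in the extracted DNA. Staphylococcaceae are probably underestimated and Pseudomonadaceae overestimated, and their true abundances in the lung cannot be calculated from these data. Estimating them requires extraction with bead-beating, ideally with lysozyme and lysostaphin, and a whole-cell mock community spiked into tissue to check recovery before copy-number correction.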